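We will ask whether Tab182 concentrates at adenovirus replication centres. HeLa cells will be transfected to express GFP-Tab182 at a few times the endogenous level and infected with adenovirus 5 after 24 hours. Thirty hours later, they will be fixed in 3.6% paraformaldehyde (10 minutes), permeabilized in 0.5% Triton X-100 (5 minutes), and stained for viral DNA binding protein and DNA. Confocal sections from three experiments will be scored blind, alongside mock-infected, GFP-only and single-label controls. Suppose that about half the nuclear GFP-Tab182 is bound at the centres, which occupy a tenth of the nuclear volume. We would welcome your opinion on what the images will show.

A confocal section reports local GFP concentration, whether the protein is bound or free. Overexpression could therefore hide a bound pool beneath diffuse fluorescence, but the supplied numbers settle this. Half the nuclear protein in a tenth of the volume gives five times the nuclear average, while the other half, spread throughout, gives half the average. The centres would be about eleven times brighter than the surrounding nucleoplasm, or nine times if free protein were excluded from them. Contrast would fall to around 1.5-fold only if the bound share were nearer 5%. Optical blur will soften small foci, but late replication centres are generally large enough to resolve, and fixation before Triton should largely preserve the distribution.

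Absolute brightness is a separate matter. Adenovirus 5 shuts down host translation late in infection and can target Tab182 for degradation through E1B-55K and E4orf6, so infected cells may be dimmer than mock cells at 30 hours. This would not change the stated ratio, and would defeat the imaging only if the remaining signal approached autofluorescence. Expression above the endogenous level gives some margin, although cytoplasmic Tab182 should not be allowed to dictate the exposure.

Bright DNA binding protein staining could also bleed into the GFP channel, or GFP itself could partition into the centres. Neither is likely to produce tenfold enrichment, and the single-label and GFP-only controls test them directly. Without recruitment, GFP-Tab182 would be level with the nucleoplasm at the centres, or depleted there.

The images should show clear GFP-Tab182 foci or patches coinciding with the centres marked by viral DNA binding protein, up to roughly tenfold brighter than a dim nucleoplasm. Mock-infected cells should lack these structures, and GFP alone should remain broadly diffuse. The soluble pool will not conceal the recruitment, so no pre-extraction is needed.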